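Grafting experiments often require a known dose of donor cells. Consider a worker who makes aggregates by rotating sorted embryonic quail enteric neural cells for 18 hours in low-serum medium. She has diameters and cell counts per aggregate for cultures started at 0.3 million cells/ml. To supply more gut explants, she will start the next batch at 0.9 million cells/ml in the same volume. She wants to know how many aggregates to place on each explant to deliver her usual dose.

The dose must be recalibrated, because each aggregate in the denser batch will probably hold fewer cells. Although these aggregates restrict their own growth, their diameter tends to drop once starting density exceeds roughly 0.5 million cells/ml. Transferring the usual number would then underdose every explant.

Run both densities from one preparation, counting cells after recovery from sorting and matching rotation speed and duration. Measure at least 50 aggregates from each, beginning with 20× phase contrast. Record small or loose clusters separately so that a shift in size is not hidden. Cube each diameter, d, before averaging. With equal cell packing:

New aggregates per graft = old aggregates per graft × mean(old d³)/mean(new d³).

If diameter were to drop by a fifth, each aggregate would carry about half as many cells, and each graft would need twice as many aggregates. With equal incorporation, the batch would contain about six times as many aggregates, enough for three times as many grafts.

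The density effect rests on limited evidence, so confirm its size in independent preparations. If individual aggregates must match earlier grafts, simply prepare three cultures at 0.3 million cells/ml.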